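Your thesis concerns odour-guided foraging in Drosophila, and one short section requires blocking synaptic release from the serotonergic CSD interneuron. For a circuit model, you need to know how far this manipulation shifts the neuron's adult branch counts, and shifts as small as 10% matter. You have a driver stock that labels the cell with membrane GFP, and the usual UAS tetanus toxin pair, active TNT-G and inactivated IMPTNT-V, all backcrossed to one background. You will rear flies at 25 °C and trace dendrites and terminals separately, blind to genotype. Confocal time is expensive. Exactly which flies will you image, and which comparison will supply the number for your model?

Suppose we trace TNT-G against IMPTNT-V and find identical branch counts. That could mean the manipulation leaves the arbor alone, but we would see the same thing if both proteins moved it by a similar amount. The inactivating mutation is designed to stop synaptobrevin cleavage. It does not guarantee that a foreign protein, expressed while this neuron remodels through metamorphosis, is harmless to its growth. We have no evidence that IMPTNT-V changes these branches, but at a 10% threshold even a slight effect would distort our estimate.

What else could produce a difference? Backcrossing largely removes genetic background as an explanation, although each insertion keeps its own position and flanking DNA. Blind tracing deals with our expectations, and scoring dendrites and terminals separately stops opposite changes from cancelling. An extra UAS construct might compete for GAL4 and dim the GFP, hiding fine branches. With one copy of driver and reporter in every fly that should be minor, and the inactive toxin carries the same competition, so it would help expose it.

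The baseline is therefore the real issue. Our model needs the distance between a manipulated neuron and an ordinary one, and neither toxin genotype is demonstrably ordinary. Crossing the driver to the shared background supplies that cell at matched transgene dosage, which the driver stock itself may not. The inactive toxin still earns its confocal time by showing how much of the shift we can attribute to protease activity.

We will image age-matched, same-sex adult progeny of the GFP driver crossed to TNT-G, to IMPTNT-V and to the transgene-free background, reared together. The model gets the percentage difference between TNT-G and the toxin-free progeny, with confidence intervals, separately for dendrites and terminals. IMPTNT-V serves only for attribution. We are confident in this baseline, although a shift from the inactive toxin remains only a risk.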